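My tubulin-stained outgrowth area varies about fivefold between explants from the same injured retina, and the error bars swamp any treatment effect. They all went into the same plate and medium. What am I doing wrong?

Probably nothing, as fivefold variation is common in retinal explants. The likeliest cause is where each piece came from, since ganglion cell density falls toward the periphery and injury is often patchy. Punch equal pieces at one distance from the disc, and balance quadrants across treatments.

Next comes attachment. Remove the vitreous, plate ganglion side down and keep the medium shallow overnight. Tubulin area can also include migrating glia, especially after ischemia, since some express βIII-tubulin. Check your highest and lowest explants with DAPI and GFAP. If glia contribute, count thin, GFAP-negative axons crossing a ring 200 µm from the edge instead, as distance alone may not exclude glial processes.

Average six to eight explants per condition per retina, excluding detached pieces by a preset rule, and use animals as your n. If scatter remains large, use it to calculate how many more animals you need.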